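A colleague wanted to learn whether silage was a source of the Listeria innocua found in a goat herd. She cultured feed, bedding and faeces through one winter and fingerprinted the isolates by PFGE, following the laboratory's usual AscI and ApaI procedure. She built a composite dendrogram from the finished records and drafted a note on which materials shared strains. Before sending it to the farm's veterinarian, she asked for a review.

A composite record arises from two separate digests, and it is usually considered finished only when both produce bands. Some L. innocua clones digest well with AscI yet repeatedly give no usable ApaI pattern. Such a clone would disappear from silage and faeces together, concealing the very link she is seeking.

I would ask her to compare the dendrogram with the freezer inventory and restore everything with a sound AscI pattern. She should group these isolates by AscI, then redo unsuccessful ApaI digests once using newly made plugs and a known ApaI-digestible control. A failed control calls for fixing the run, and failure with both enzymes points to the plug. When only the isolate's ApaI digest fails again, "ApaI non-typeable" belongs in its type name. She can then recount the shared types, flagging typeable and non-typeable isolates with matching AscI bands as possibly related.

Any feed-to-animal link resting on AscI alone deserves genome sequencing. This behaviour is known from limited dairy-plant evidence, so she should check whether her own failures follow particular AscI types across runs.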